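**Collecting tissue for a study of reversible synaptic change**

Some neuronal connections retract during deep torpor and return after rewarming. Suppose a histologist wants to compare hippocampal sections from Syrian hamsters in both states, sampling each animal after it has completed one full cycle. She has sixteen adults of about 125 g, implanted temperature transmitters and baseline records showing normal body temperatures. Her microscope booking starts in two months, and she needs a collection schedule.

The usual preparation combines cold and short days with abundant food, and it would leave her without tissue, because onset takes around three months. These hamsters hibernate facultatively, and scarcity is a strong trigger.

She should first house them singly at 5 °C, with eight hours of light and normal meals, through day 20. Cutting this period short can produce animals that enter torpor but stop cycling, probably because their brown fat is underdeveloped. Weights should then be 115–135 g. After removing hoards while sparing nests, she offers 10 g of food on day 21, 5 g on day 22 and 3 g daily afterward. Water remains available.

Torpor should begin near day 31, and collection can follow each animal's first spontaneous rewarming. Both groups need the same ration, and the approach is unsuitable if underfeeding would obscure the synaptic question.

Failed arousal can be fatal, so explicit approval, daily breathing checks and agreed rescue limits are essential. The timing rests on limited evidence and should be piloted with her own diet.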